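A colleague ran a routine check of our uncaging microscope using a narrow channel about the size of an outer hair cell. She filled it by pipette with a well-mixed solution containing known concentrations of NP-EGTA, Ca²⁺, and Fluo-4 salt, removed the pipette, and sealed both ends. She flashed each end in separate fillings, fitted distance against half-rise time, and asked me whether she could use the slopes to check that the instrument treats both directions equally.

The speed of a Ca²⁺ signal depends on the buffers it meets, and unphotolyzed cage is one of them. That becomes a problem when a cell stays attached to a whole-cell pipette. Native buffers leave while fresh chelator enters at one end, probably creating a sink that slows the spread and skews it by direction. Such cells should instead be loaded with AM esters and flashed intact.

Her channel, however, was sealed with the pipette removed. Nothing replenishes the cage, both ends start with the same mixture, and there are no native buffers to lose. Direct filling is appropriate, and the known concentrations make the check repeatable. Esters would be useless here, since the channel has no esterases to activate them.

I told her to proceed with her analysis. She should compare the two sets of slopes at matched flash settings and judge any difference against the scatter between fillings. If they agree, she can record that the instrument shows no detectable directional bias.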